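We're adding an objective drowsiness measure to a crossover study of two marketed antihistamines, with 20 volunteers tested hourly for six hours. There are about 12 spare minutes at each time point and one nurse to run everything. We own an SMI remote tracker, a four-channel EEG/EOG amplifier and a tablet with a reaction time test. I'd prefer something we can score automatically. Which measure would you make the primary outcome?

I'd use mean response speed (1/RT) on a ten-minute psychomotor vigilance task on the tablet. It is sensitive to sedation, has little practice effect, scores itself and asks the least of your nurse.

Check that your test uses simple reactions at random intervals of 2 to 10 seconds and saves every trial, or install one that does. Discard responses under 100 ms, and keep lapses (500 ms or longer) and a quick Karolinska Sleepiness Scale rating as secondary outcomes. Give two practice runs, take a pre-dose baseline each period, and standardise caffeine, sleep and clock times. Analyse the six-hour average in a mixed model with treatment, period and baseline. Include placebo if you still can, since otherwise finding no difference is hard to interpret.

One tablet handles four volunteers with dosing staggered by 15 minutes. A five-minute version eases the schedule at some cost in sensitivity.

If you need a measure less dependent on effort, choose saccadic peak velocity from the EOG, provided you have sampling of at least 250 Hz and tested scoring software. It is a well-established marker of sedation. Pupillary unrest on the SMI needs about 11 minutes in darkness, leaving almost no setup time, while EEG needs more artefact checking than you want.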